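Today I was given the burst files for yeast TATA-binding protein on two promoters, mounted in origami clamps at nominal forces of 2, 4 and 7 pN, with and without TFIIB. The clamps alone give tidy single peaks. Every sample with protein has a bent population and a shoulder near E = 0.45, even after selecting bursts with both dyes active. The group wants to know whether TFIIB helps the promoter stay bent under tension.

I cannot assign that shoulder from these files. The tidy blanks show that the clamp behaves on its own, but say nothing about a signal that needs both clamp and protein. Selecting for two active dyes does not exclude one either.

What I most need is each labelled promoter as a free duplex with the same proteins. I will run duplexes and clamps side by side, with and without protein, keeping buffer, concentrations and burst criteria identical. That gives me unbent and bent positions for every combination. A clamp with its spring cut will separate being on origami from being pulled.

Next comes the decision. A shoulder that shows up on the duplex, or shifts steadily with force or TFIIB, stays free while I look into the dyes, a real intermediate, or exchange with dwell times no longer than about a burst. A shoulder found only on origami, for both promoters and both protein mixtures at all forces down to zero, counts as background. That would be an inference from controls, with the cause still unknown.

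In the second case I will fit blanks with one Gaussian and protein samples with three, locking the middle area. I can get that area from the normalised histograms with the widest gap between outer peaks. Left free it could take genuine counts, and left out it could pull the main peaks inward. If either duplex puts its bent peak near the shoulder, I keep that peak and accept a less certain area.

My reported quantity will be f = A_bent/(A_bent + A_unbent). Including a background fraction m as bent adds m(1 − f), so a hypothetical 10% background would turn 10% bending into 19%. That could pass for resistance to tension.

Finally, I will check that one area gives acceptable residuals everywhere and that the TFIIB comparison survives plausible higher and lower values. The write-up will show the controls and list the middle component as background.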